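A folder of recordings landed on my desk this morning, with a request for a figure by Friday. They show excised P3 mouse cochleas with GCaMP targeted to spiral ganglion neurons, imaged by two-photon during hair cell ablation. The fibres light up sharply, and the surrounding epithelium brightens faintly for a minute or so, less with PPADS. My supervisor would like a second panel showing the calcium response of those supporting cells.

Before drawing that panel, I must ablate several GCaMP-negative littermates, matching age, turn, depth, power, gain and lesion size. Cochlear epithelium sometimes brightens with no sensor present, just as slowly, and PPADS dampens that too. My timing and drug data cannot settle this, and the effect is too sparsely studied for me to guess its size.

I will also stain for GFP, since these supporting cells may express nothing. Unless the glow follows expressing cells and its background-subtracted ΔF clearly exceeds the littermates', my caption will say fluorescence instead of calcium.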